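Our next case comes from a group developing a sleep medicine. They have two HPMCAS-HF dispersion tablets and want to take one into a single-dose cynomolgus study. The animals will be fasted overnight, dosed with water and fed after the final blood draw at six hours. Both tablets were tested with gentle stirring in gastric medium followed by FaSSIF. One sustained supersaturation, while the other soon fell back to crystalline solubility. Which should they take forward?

These animals have no meal until sampling is over, and that tells us which medium matters. FaSSIF represents the fasted intestine, so the group has tested the condition it intends to use.

You might hesitate on seeing HPMCAS-HF and monkeys together. That combination deserves extra work when the dose accompanies food. The fed cynomolgus intestine reportedly sits around pH 5 to 6, and a handsome curve in standard fed medium at 5.8 can conceal very poor release at 5.0 to 5.5. The polymer stays undissolved, the drug may crystallize within it, and exposure can be smaller and arrive much later. For fed dosing, we would therefore cover that whole interval and examine the solids.

Here, no meal is present to lower intestinal pH or hold the tablet in the stomach. The ordinary encounter with stomach acid is already represented in their test. A series of fed media would add nothing to this decision. They should choose the tablet that sustained supersaturation and run the study as designed.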